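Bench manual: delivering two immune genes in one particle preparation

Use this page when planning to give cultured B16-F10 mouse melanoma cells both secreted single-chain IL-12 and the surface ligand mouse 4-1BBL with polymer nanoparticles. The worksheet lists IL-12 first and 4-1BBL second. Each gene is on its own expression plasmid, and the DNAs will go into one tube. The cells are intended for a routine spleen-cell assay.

1. Use the existing plasmids. B16-F10 cultures lose nearly all 4-1BBL surface staining, while still secreting IL-12, when the ligand follows IL-12 and the protein-separating peptide T2A within one reading frame. Here each protein is translated from a different message, so that problem does not apply.
2. Combine the DNAs in either order before adding polymer, because premixing helps cells receive both.
3. Keep total DNA equal across wells, as usual, so that conditions are comparable.
4. Transfect and continue to the spleen-cell assay on the normal schedule.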